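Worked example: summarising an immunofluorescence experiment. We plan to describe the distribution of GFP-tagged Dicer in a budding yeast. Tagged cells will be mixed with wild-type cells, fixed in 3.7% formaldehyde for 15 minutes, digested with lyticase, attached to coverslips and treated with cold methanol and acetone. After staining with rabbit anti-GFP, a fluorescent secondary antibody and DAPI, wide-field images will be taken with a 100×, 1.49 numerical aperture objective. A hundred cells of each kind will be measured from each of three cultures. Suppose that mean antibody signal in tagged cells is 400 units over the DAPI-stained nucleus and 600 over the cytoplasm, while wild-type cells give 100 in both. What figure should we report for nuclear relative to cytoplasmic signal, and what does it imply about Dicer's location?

Let's begin with the arithmetic. The wild-type cells share the coverslip and the staining, so their 100 units are a fair measure of background. Subtracting that leaves 300 over the nucleus and 500 over the cytoplasm, a ratio of 0.6. It is tempting to conclude that Dicer is present in the nucleus at 60% of its cytoplasmic concentration.

But let's draw the cell from the side. It is roughly 4 to 5 micrometres across, with a nucleus of roughly 2 micrometres, so there is cytoplasm above and below the region we call nuclear. A wide-field microscope collects light from all those depths. The high numerical aperture sharpens the focal plane, but it does not reject out-of-focus light, which also spreads in from the sides. Our wild-type subtraction cannot remove this, because it comes from real Dicer-GFP.

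How large could that contribution be? Suppose we empty the nucleus completely. A line through the middle of a 5 micrometre cell still crosses 3 micrometres of cytoplasm, compared with perhaps 4 to 5 beside the nucleus. That crudely gives 0.6 to 0.75. Defocus changes the weighting, and methanol and acetone may flatten the cells and reduce the overlap, but the effect is still of the same order as our entire nuclear signal.

We should therefore report 0.6 as a background-corrected ratio of image intensity over the nucleus to that over the cytoplasm. It indicates that Dicer is mainly cytoplasmic and relatively depleted from the nucleus. It does not establish a nuclear pool, since complete exclusion could give much the same number. To find out whether there is one, we would use confocal sections or deconvolved stacks with a nuclear envelope marker, and process a strictly cytoplasmic GFP fusion identically. Only a ratio clearly above that control's would support nuclear Dicer.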